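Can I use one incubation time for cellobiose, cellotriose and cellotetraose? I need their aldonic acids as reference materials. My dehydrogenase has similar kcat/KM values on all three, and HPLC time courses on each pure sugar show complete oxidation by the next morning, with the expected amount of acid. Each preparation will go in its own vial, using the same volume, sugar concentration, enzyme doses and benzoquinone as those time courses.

Yes, use the same overnight incubation. Separate measurements can mislead when different chain lengths compete for enzyme in one solution, where longer ones may be consumed sooner than their constants suggest. Your preparations each have their own vial, so that competition cannot occur, and your existing time courses already describe the reactions you intend to run. Set them up as before, stop at the time that gave full conversion for all three, and confirm each product with your usual final HPLC injection. A mixed-substrate experiment would add nothing to this decision.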